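Very low plasma arginine might suggest a deficient mouse, when the blood has merely spent two hours on ice. Arginine can fall and ornithine rise in the tube, probably through arginase activity, and some tubes suffer far more than others.

Long-frozen plasma misleads too. Apolipoprotein F gradually leaves the lipoprotein particles that carried it, so the bound amount reads low and differences between donor groups can vanish. Both samples keep changing under conditions trusted to preserve them.

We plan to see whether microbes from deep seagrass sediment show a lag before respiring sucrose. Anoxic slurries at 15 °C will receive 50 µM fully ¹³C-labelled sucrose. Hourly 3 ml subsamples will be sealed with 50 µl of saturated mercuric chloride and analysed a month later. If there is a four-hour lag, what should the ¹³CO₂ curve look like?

The prediction relies on a preservation step holding for weeks. Any activity that escapes it will shift material from the starting pool to a later one.

- The trusted safeguards are ice, freezing and, here, mercury.
- The shrinking pools are arginine, bound protein and labelled sucrose.
- The growing pools are ornithine, released protein and ¹³CO₂.

The curve should stay flat and then climb, but affected early vials would read high, perhaps erratically. Respiring a tenth of their sucrose would add 60 µM ¹³C and could erase the lag.

Sediment metabolism is known sometimes to survive even this heavy dose, although how often and why remain unsettled. Therefore freeze 2 ml unpoisoned immediately at every sampling, starting at zero, and measure the labelled sucrose left. Allowing for measurement error, throw out and report any vial with more excess inorganic ¹³C than twelve times the sucrose that had disappeared.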